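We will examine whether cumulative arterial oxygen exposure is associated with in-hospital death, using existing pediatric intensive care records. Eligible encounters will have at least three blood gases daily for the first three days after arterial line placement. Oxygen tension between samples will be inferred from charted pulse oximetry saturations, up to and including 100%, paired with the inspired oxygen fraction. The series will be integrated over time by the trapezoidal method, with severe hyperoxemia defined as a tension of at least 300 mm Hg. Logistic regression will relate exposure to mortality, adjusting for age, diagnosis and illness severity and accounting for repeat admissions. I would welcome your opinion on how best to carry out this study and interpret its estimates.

The study depends on whether oximetry can recover arterial oxygen tension between blood gases. On the steep part of the dissociation curve it can do so approximately. Above roughly 100 mm Hg, however, hemoglobin is almost fully saturated, and a reading of 99–100% could accompany a tension of 120 or 450 mm Hg. Your threshold of 300 mm Hg lies far along this plateau.

Adding inspired oxygen fraction sets a ceiling on the tension but does not determine it. Two children breathing 80% oxygen can both read 100% while one, with substantial shunt, has a tension of 130 mm Hg and the other, with healthy lungs, exceeds 400 mm Hg. Calibration to the nearest gas helps only while lung function remains stable.

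With three gases daily, gaps average eight hours, so inferred values would supply much of the integral. High estimated exposure would largely reflect how much oxygen clinicians gave, which tracks lung disease and deterioration. The error is therefore related to mortality and could create an association as well as obscure one. Adjusting for baseline severity would not repair it.

Instead, apply the trapezoidal method to measured tensions over a fixed 72-hour window, and define severe hyperoxemia from blood gases alone. This will miss brief peaks, so repeat the analysis in densely sampled encounters and account for sampling frequency. Reserve oximetry-derived tensions for saturations of about 97% or below, and report time at 98–100% on supplemental oxygen as a separate exposure. Keep your covariates and handling of repeat admissions, allow a nonlinear exposure relationship, and count deaths from the end of the window.

As proposed, the odds ratios could not be interpreted as measuring severe hyperoxemia. Base the primary analysis on measured arterial tensions, and interpret it as an adjusted association among children who survived three days with arterial monitoring.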